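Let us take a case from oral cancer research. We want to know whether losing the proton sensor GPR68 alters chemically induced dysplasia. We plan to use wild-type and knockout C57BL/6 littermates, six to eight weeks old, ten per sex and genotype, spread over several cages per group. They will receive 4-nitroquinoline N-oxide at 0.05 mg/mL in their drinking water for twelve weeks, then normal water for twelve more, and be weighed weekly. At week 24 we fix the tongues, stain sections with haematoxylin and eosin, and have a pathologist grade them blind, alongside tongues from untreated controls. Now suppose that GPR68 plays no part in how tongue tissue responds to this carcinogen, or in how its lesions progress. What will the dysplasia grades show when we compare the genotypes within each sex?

With GPR68 playing no part in the tongue's response or in lesion progression, a systematic difference between genotypes would have to arise by another route. The most plausible is dose. The mice dose themselves by drinking, and the knockout affects the whole animal, so altered thirst or greater aversion to the treated water could change how much carcinogen passes over the tongue. Shifting a coarse histological grade would probably require a substantial difference in intake, sustained over much of the twelve weeks. Although GPR68 senses protons, it is not the main sour taste receptor, and its loss gives no strong reason to expect such a change in drinking. Weekly weights would flag serious water avoidance, and weighing the bottles would be a cheap check on smaller differences.

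A second possibility is that something travels with genotype, such as genetic background, microbiota or the condition of a particular bottle of this light-sensitive compound. Littermates share their background and early microbial exposure, while several cages per group keep one unusual cage from determining the result. Any remaining variation should mostly add scatter. Comparing within each sex also removes sex differences in intake and susceptibility.

The regimen itself is suitable. Twelve weeks at 50 µg/mL followed by twelve weeks on normal water should produce a spread of lesions, with most animals surviving to the endpoint, so the grades are unlikely to be uniformly normal or uniformly maximal.

The grades should therefore show similar, overlapping distributions in wild-type and knockout mice within each sex, with no difference beyond sampling variation. Treated mice of both genotypes should show dysplasia of varying severity, possibly with some carcinomas, while untreated tongues should be essentially normal. Males and females may differ from each other without changing that conclusion.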